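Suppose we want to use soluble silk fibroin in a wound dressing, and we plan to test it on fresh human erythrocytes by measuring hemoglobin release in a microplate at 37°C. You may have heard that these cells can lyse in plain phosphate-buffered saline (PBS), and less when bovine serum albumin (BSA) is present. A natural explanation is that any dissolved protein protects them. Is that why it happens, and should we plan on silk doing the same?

That explanation is possible, but it has not been demonstrated. Lysis in PBS has been reported in one such assay, and the lower level with BSA is an inference. It could equally be that buffer, plastic or handling causes damage that albumin masks and other proteins do not.

Think about what each would mean for silk reading level with PBS. If silk lowers the background, it must be making up the difference with lysis of its own, and a PBS zero would hide that. If only albumin protects, the silk may be harmless, and a BSA zero would accuse it falsely. The same gap fits both stories, so we plan for either.

We put PBS and BSA baselines on one plate, together with time-zero and full-lysis wells. A reasonable start is 5 × 10^7 cells in 100 µL with 1 µM silk protein for 1.5 h at 37°C. Nobody has fixed the right amount of BSA, so we match the silk's molarity and buffer as closely as we can. Whether this recipe outperforms PBS alone is also unknown.

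Now read the controls. If every negative is high, inspect the buffer, cells and plates. If the two baselines agree and stay close to time zero, choose either. If they differ and silk is clearly above both, it is hemolytic.

When PBS exceeds BSA, we repeat the plate with an unrelated inert protein, in triplicate, at the silk's concentration. This is the step that chooses our zero. If that protein lowers background as much as BSA does, we use the protein control. If it does not, we present both baselines and look for independent evidence.

A specific drop with a mutant or inhibitor would be such evidence, but we are unlikely to have either for silk. So we will run a concentration series, and if the zero stays unresolved, we will call silk reading no higher than PBS hemolytic only if lysis rises with dose.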